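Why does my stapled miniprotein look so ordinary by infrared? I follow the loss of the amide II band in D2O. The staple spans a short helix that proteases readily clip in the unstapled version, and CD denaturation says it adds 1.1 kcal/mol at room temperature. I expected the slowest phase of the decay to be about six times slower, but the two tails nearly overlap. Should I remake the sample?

Your sample may be fine. That easily clipped helix is probably labile. Stapling it can shift a CD titration, inflating the two-state estimate, while the core opening behind your slow phase hardly changes. Regard sixfold as the likely best case. Rerun both proteins with identical timing, matching the CD conditions, and aim for rates within 5%. Under EX2 conditions, RT ln(k_unstapled/k_stapled) for the slowest phase approximates the global gain. Look for the staple's effect early in the decay. This explanation has limited direct support, so check whether clipping slows too.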